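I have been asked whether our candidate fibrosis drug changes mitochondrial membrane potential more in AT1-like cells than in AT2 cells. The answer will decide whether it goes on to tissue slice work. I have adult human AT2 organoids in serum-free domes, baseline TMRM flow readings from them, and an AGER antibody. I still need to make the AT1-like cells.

I should add LATS inhibitor for seven days and leave the expansion medium complete. AGER comes up without the usual removal of Wnt activators and growth factors. Removing them too can produce sickly organoids that tear during dissociation, and I could mistake that injury for drug sensitivity. I expect AT2 cells alongside mostly transitional AGER-positive cells, and up to thirty minutes in TrypLE, checked every four. Since this readout needs validation, I will confirm AGER staining survives digestion, rewarm before loading dye, and require a clear uncoupler response.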